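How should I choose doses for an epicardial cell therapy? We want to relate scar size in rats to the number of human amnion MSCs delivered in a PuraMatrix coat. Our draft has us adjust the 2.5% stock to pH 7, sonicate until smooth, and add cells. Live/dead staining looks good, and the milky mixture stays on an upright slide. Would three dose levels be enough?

Change the preparation before choosing doses, because you may be delivering almost nothing at every level. Neutralizing PuraMatrix first creates aggregates and kills more cells. Sonication fixes the survival problem, but leaves a milky material that clings to slides and is mostly gone from a beating heart in an hour. Neither of your checks detects that, so a flat dose response would be uninterpretable.

Drop the pH adjustment. Per animal, combine 32 µL of sonicated acidic stock with 8 µL of 50% sucrose. At the open chest, gently blend this with 40 µL of cells in Hanks' balanced salt solution and drip it on. The salts start gradual gelation, probably letting the coat knit together in place. The resulting pH of 4–5 is tolerated for an hour.

This gives 1.0% peptide, the top of the 0.8–1.0% working range. Hold it constant across doses, starting around a million cells. At each dose, compare death with saline controls at 10 and 60 minutes, and verify labeled-cell retention after an hour with the chest closed. Then three levels make a reasonable first pass.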